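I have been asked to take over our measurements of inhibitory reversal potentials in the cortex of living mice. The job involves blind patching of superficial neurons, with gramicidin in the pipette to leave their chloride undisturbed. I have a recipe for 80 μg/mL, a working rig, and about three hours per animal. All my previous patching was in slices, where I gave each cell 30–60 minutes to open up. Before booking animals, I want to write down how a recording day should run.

My biggest decision is when to give up on a cell. With this much gramicidin, warm and newly mixed, good patches in vivo go from around a gigaohm to around 50 MΩ inside 10 minutes. Those still over 100 MΩ by then reportedly never come good. My slice habit would throw away 20–50 minutes on each of them.

This will be my routine.

1. Just before recording, I will bring the internal solution (141 mM KCl, 9 mM NaCl, 10 mM HEPES) to 37 °C and add gramicidin to 80 μg/mL from a 4 mg/mL DMSO stock. I will vortex for 40 seconds, sonicate for 20, and back-fill.
2. At gigaseal, I will start a timer and apply −10 mV steps, logging every 30–60 seconds.
3. I will calculate series resistance, Rs, in MΩ as 10 divided by the transient's peak in nA, averaging the estimates from the measured peak and an exponential fit extrapolated to step onset.
4. When Rs flattens below 100 MΩ, I will record. **If it is above that at 10 minutes, I will change pipettes**, however tempting a slow decline looks.
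5. I will keep online compensation off, since large current swings in vivo can promote rupture, and correct afterward with Vm = Vcommand − 0.9 × I × Rs.
6. I will judge integrity by GABA-A reversal, expecting roughly −80 mV under urethane or −63 mV awake. Quick access is normal, whereas a sudden, sustained jump toward 0 mV signals rupture. Breaking in deliberately at the end should produce that jump.

The deadline has thin support, and weaker solution, a drug-free tip, cooler tissue, or another cell type could need longer. I will therefore plot my early time courses, failures included. If most fail, I will remake the solution first. If successes crowd the limit, I will watch a few slow patches further and relax it only if they prove usable.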